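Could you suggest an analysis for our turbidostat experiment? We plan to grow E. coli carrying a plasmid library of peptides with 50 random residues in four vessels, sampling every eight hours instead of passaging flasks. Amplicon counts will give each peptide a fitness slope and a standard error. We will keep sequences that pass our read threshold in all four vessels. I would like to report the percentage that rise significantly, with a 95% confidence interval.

Group the sequences into families before you calculate that percentage. These libraries can contain near-identical relatives that pass read thresholds and appear in every replicate, and continuous culture does nothing to make them independent. One family can account for about a fifth of the retained list. If its members rise together, a count of sequences credits one finding many times and makes the interval too narrow.

Count the mismatched residues between every pair of peptides, including the constant flanks. Join pairs that fall within a cutoff, and let chains of joined pairs form families. This is single-linkage clustering. Try cutoffs from 6 to 29 and use one where membership holds steady. Tabulate family sizes and see how many hits the largest contain.

From each family, take the member whose slope has the smallest standard error. Divide the number of these representatives that rise significantly by the number of families, and calculate the binomial interval from those two counts. Report the result as the hit rate among detectable families, with both sequence and family totals beside it.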